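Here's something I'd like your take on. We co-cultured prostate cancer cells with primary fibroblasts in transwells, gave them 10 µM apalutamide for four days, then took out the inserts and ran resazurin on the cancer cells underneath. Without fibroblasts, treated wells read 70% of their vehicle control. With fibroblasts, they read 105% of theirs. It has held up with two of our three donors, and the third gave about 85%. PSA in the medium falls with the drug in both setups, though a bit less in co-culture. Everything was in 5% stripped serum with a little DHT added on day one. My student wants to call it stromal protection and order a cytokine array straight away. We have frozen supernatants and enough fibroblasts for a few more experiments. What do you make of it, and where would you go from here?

It could well be stromal protection, but I'd hold the array until you have cell counts. The PSA fall suggests the drug still reaches its target, and a weaker third donor is unsurprising. I'd work in this order:

1. Compare the raw vehicle readings. If fibroblasts lower the baseline, perhaps by consuming nutrients or your single dose of DHT, there may simply be less androgen-driven growth to inhibit. Protection should leave more cells in treated co-cultures than in treated monocultures.

2. Repeat with all three donors, counting nuclei after the resazurin read, since fibroblasts and apalutamide could each alter dye reduction per cell. The related drug enzalutamide can raise the signal without adding cells in stripped serum. Apalutamide may or may not do the same, so compare fluorescence per nucleus in each group. Include day-zero counts, empty inserts and no-DHT controls, and refresh DHT and drug at 48 hours. If counts fall equally in both setups, the rescue is metabolic.

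3. If counts confirm protection, try 48-hour fibroblast-conditioned medium, mixed 1:1 with fresh medium and dosed afterwards. Rescue points to a secreted factor and argues against fibroblasts removing the drug. If it fails, try medium from treated co-cultures, as crosstalk may be needed.

4. Then run the array, including fibroblast-only medium and comparing the strong donors with the weak one. Test hits by neutralisation, with IL-6, HGF and NRG1 as sensible candidates.

Meanwhile, keep the supernatants at −80°C, and bank conditioned medium from every remaining experiment to stretch your fibroblasts.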